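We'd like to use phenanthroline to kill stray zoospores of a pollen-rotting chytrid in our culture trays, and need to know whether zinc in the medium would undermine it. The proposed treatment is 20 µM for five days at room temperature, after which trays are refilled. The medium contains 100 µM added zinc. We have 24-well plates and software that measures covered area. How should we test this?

You care whether anything survives, while your software notices only things that enlarge. A test that relies on one downstream response misses whatever is present but fails to give that response. Hearing researchers meet a similar pattern: a cochlear-implant user's brain response to the onset of shallow fluctuations can be absent, for unknown reasons, while another recording measure shows that the fluctuations are encoded.

In your wells, arrested and dead spores would both give almost no area. You could declare the treatment effective despite the zinc, and then have chytrids return in the refilled trays.

Added metal can keep zoospores alive in a chelator even though they cannot grow there. This varies with species, so test yours with solvent-only, zinc-only, chelator-only and combined wells, in duplicate from three harvests. Image on day five and carry on however empty they look. Change every well to 1 mL of medium with neither additive, gently spinning down and returning any loose spores. Image again on day nine. If combined wells now hold more developing sporangia than identically handled chelator-only wells, zinc is undermining the treatment. If both regrow equally, that dose merely pauses your chytrid.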